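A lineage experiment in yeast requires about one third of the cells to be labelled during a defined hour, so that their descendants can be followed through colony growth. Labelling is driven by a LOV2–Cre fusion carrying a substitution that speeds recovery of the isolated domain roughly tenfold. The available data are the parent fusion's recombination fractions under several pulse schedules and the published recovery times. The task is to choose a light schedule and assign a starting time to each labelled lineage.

Multiplying the parent's deactivation rate by ten could give both the wrong dose and the wrong lineage ages. The fusion may speed up only modestly. More seriously, recovery mutations often weaken caging, so cells labelled during earlier dark growth would be dated to the illuminated hour.

Begin by assuming that background has increased. Compare several mutants with the parent in lit and unlit cultures of equal age and temperature. Replace any that leak or barely respond, because subtracting background cannot reveal which individual lineages began early. Published experience is mixed and limited, so this comparison is your check.

For a tight variant, measure the maximum attainable conversion and compute induction as (light − dark)/(ceiling − dark). Calibrate hour-long exposures using 10- and 60-second periods with 10–50% illumination. The induction you need is (1/3 − dark)/(ceiling − dark). Select the schedule that delivers it, and confirm it in a fresh culture. Finally, report dark/light as the approximate share of labelled cells whose starting time you cannot attribute to the exposure.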